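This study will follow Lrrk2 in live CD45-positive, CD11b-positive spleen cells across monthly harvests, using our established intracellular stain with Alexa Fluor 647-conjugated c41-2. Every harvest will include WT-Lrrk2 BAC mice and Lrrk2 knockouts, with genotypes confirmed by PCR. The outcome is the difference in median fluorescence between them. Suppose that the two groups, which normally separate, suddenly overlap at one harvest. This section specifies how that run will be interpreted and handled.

Separation arises when antibody bound to Lrrk2 adds enough fluorescence to exceed background. Wild-type spleen cells have too little protein for that, so their overlap with knockouts is expected. Our animals are confirmed BAC transgenics, whose myeloid cells contain enough to stain specifically. Overlap will therefore be treated as a technical failure. We will check the conjugate's lot, storage and dilution, prepare fresh fixation and permeabilization buffers, and verify the red laser and detector with beads. We will exclude the failed run, keep the same strains, and resume harvesting once separation is restored.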